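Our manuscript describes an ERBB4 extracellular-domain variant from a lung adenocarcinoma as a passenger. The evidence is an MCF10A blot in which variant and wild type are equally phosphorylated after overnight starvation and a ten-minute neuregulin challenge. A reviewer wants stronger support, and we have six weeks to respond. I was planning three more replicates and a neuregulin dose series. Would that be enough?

Those additions would make the acute result more precise without establishing that the variant is a passenger. That protocol can miss activating variants however often you repeat it. Spend the time on cells that have gone without EGF for eight days.

Start with young, expression-checked cultures of your variant, wild type, vector and S303F as a positive control. Seed lightly, then wash the following morning and replace the medium with an EGF-free version, still fully supplemented otherwise and containing 10% serum. Run two identically fed arms, one with 50 ng/mL neuregulin-1β throughout and one with none. On day 8, blot and normalise phospho/total ERBB4 to wild type in each arm. Measure growth in sister wells.

A consistent rise would make the variant activating. The timing is not well established, so require S303F to exceed wild type before trusting a negative, and then repeat the test in IL3-deprived Ba/F3 cells. Meanwhile, replace "passenger" with "undetermined", explaining that the variant matched wild type acutely and has not been tested under prolonged deprivation.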